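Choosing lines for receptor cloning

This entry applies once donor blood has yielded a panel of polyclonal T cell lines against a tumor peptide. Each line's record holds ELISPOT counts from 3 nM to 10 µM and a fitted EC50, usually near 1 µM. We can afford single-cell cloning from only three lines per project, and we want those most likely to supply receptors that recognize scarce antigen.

Most people would pick the three lowest EC50s. However, EC50 describes a line's majority, and the clones we want may be a minority visible only as a low-dose tail.

1. Retest lines at equal expansion and similar specific-cell frequency, so that culture history does not decide the ranking.
2. Carry the dilutions to 10 pM, because sensitive clones can respond well below 3 nM. Begin with duplicate wells of 30,000 cells and several peptide-free wells to resolve small responses.
3. Record the last dose in the unbroken run giving at least double background before subtraction and about five extra spots. Fixing this rule beforehand keeps stray spots from selecting a line.
4. Compare backgrounds and replot counts as percentages of each line's maximum. A larger response stays detectable longer even at the same avidity.
5. Clone from the lines with the lowest endpoints whose tails survive scaling and a repeat assay. Repetition matters because this readout has had little validation.
6. Rank the resulting clones by EC50, which is appropriate once the mixture has been separated.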